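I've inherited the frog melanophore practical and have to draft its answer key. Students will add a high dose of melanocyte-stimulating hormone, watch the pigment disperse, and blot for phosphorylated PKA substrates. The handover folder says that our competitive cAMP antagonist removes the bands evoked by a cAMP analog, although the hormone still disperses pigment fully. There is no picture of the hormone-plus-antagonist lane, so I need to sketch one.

The natural first move is to copy the hormone lane, since dispersion survives. But dispersion might need only a little of the cell's PKA, while the blot sums many pools with less to spare. I'll draw fainter bands, still above basal.

I'm borrowing that expectation from smooth muscle, so I'll test it before class. I'll match hormone and analog for band strength, then calculate inhibition as 1 − (increase over basal with antagonist)/(increase without). I'll also titrate the hormone, because lower doses may reveal an effect on dispersion.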